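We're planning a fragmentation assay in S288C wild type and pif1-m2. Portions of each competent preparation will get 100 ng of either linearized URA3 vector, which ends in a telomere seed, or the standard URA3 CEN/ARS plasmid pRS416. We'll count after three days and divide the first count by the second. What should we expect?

Poorer DNA uptake by the mutant needn't worry you, since each preparation supplies its own control.

The subtler question is whether your normaliser suffers a loss that your signal doesn't share, which would exaggerate the result. In chlorine mass spectrometry, phosphorus depletes the reference ions more than the chlorine signal, so chlorine is overestimated. In your assay, the uncut fragmentation vector with an ARS can give no pif1-m2 colonies, probably because of its seed, leaving the efficiency undefined.

That failure concerns a control carrying telomeric repeats. pRS416 has none, and ordinary centromeric plasmids do transform this mutant. Expect control colonies from both strains and a lower ratio in pif1-m2, though some repair may persist. Proceed as written, using pRS416 for both.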